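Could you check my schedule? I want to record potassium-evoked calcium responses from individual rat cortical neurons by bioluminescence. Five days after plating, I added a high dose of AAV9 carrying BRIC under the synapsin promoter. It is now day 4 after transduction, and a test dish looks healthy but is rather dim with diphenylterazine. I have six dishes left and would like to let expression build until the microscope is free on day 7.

Keep your day 7 booking. Waiting is risky with strongly expressed Orange CaMBI 110, which can collect into fluorescent puncta by about day 5, leaving cells that emit little bioluminescence and do not respond. Your neurons express BRIC, so that deadline does not apply, and giving dim, healthy cells more time is reasonable.

On day 6, add diphenylterazine to one spare dish and confirm that single cells are measurable and brighten with about 30 mM final potassium. Then record the remaining dishes the next day, collecting an unstimulated baseline before each addition.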